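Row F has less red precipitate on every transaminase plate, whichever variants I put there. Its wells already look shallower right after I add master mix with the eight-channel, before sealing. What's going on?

The channel serving row F is almost certainly delivering too little master mix. The wells are low before sealing, which rules out evaporation, and less mix means less substrate to make red product. These are the causes to consider, likeliest first.

1. The tip isn't sealing on that nozzle. Clean the cone, look for a scratch or a worn O-ring if it has one, and seat the manufacturer's recommended tips with even pressure. Replace any damaged part.
2. The channel's piston seal leaks. This persists with well-seated tips and needs a new seal or a service.
3. The nozzle is partly blocked, often by dried liquid that was drawn up into it. Clean the lower assembly as the manual describes.

To tell them apart, draw up water with fresh, prewetted tips, keeping all eight well submerged, and hold the pipette upright for 20 to 30 seconds. A drip from the F tip means a leak. If reseating that tip cures it, the fit was at fault, and otherwise you should suspect a damaged cone or seal. Slow or incomplete filling without dripping suggests a blockage.

Then fill a few columns of a spare plate with the pipette turned through 180 degrees. If the shallow wells move to row C, the channel is confirmed. If all the wells fill evenly with water, repeat with master mix, since cosolvent can expose a marginal seal, and aspirate slowly from a level, well-filled reservoir.

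Until it's fixed, borrow another multichannel, or leave that tip off and fill row F with a single-channel. Check the repair by weighing several dispenses from that channel, expecting 100 µL of water to weigh 100 mg within about 2%.

Retest the variants you screened in row F, because you may have missed good ones. Scaling their old readings won't be reliable, as the short volume also changed the reaction concentrations and the optical path.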